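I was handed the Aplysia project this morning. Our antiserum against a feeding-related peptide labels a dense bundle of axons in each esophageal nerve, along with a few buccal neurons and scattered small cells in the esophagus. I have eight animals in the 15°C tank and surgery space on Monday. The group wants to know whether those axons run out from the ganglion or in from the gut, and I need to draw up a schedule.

Tying the nerve should tell me, provided I wait long enough. Transport rates tempt me to fix on Tuesday and look for peptide piled against the knot. But staining in this nerve can look normal after one day and be unreliable after two, and a pileup may never appear. I need to see fading in the segment cut off from its cell bodies. That probably reflects degeneration, which transport speed cannot predict. Monday surgery therefore means Thursday fixation.

1. I will keep each anesthetized animal's body in cooled, aerated seawater and expose the caudal-ventral buccal mass through a 1-1.5 cm incision just above the foot.
2. I will tie one esophageal nerve with 6-0 silk midway between the ganglion and the first branches, hard enough to effectively sever it. Its partner will be my control.
3. I will suture, seal with cyanoacrylate, and check that feeding resumes after a day.
4. At 72 hours, I will remove the ganglion with both nerves attached and fix it overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
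5. After immunostaining, I will compare each segment along its length with the control, since looking only across the knot would confuse loss with gain.

A faded ganglion side means mostly peripheral cell bodies, while a faded gut side points to central ones. The connected side need not brighten. Leftover fibers could be incompletely degenerated or come from the other end.

To confirm, I will backfill with biocytin toward the suspected cells and stain for the peptide, using several preparations because small neurons fill poorly.

The timing rests on little evidence, and my peptide may behave differently. I will hold two animals until Saturday and treat any unchanged nerve as inconclusive.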